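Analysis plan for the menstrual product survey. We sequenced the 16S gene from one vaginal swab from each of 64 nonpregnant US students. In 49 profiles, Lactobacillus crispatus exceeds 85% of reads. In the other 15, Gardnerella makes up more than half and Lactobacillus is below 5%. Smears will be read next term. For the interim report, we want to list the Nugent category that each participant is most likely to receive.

We will predict categories from the morphotypes of the abundant taxa. That translation becomes unreliable when Lactobacillus, Gardnerella and BVAB1 are all scarce. In particular, profiles dominated by Enterococcus or Staphylococcus tend to score 0–3 despite adding up to 4–6 on paper. Every profile in this survey is dominated by either Lactobacillus or Gardnerella, both of which the score was built to count, so no adjustment is needed.

The 49 L. crispatus samples will be listed as probably 0–3, because plentiful large Gram-positive rods earn few or no points. The 15 Gardnerella samples will be listed as probably 7–10, because scarce lactobacilli contribute three or four points and abundant small Gram-variable rods contribute about four more.

The interim report will label these categories as predictions and give no exact scores, since read proportions are not cell counts. Next term, a reader who has not seen the profiles will score the smears. We will tabulate predicted against observed categories and re-examine any slides that disagree.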